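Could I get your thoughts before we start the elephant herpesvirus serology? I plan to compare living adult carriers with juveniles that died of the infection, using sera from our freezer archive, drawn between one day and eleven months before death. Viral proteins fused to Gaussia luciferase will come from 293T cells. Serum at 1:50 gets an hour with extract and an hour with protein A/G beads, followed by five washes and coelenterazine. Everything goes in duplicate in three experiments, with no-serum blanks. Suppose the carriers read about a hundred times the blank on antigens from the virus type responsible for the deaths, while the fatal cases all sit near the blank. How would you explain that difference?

A blank reading could mean that the archived sera have lost their antibodies. However, bringing a carrier's signal down to background requires roughly 99% loss of binding activity, assuming a proportional response, in every fatal case. Frozen IgG generally survives for years and tolerates several thaws, so ordinary storage falls far short of that. Total IgG and reactivity to a common antigen would check any tube with a doubtful history.

Virus might instead absorb the antibody in samples drawn just before death. As a rough estimate, 10 million virions per ml carrying a thousand copies of an antigen supply 10^10 targets per ml, whereas even 1 µg/ml of specific IgG supplies about 4 × 10^12 molecules. Antigen in tissues narrows that gap, but terminal consumption cannot explain negative sera drawn months earlier.

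The beads could also saturate. A 50 µl reaction at 1:50 contains roughly 10 to 20 µg of IgG, against a capacity of tens of micrograms for a few microlitres of resin. Modest overloading might cost a few-fold in signal, but it would affect the carriers too.

The likeliest explanation is that the juveniles were seronegative for that virus type, with no established response and little or no remaining maternal antibody, and died of primary infection rather than reactivation. The adults had survived infection and retained antibodies. Samples drawn nearest the illness support this best, since an eleven-month gap leaves time for unobserved seroconversion. The comparison does not establish that antibody itself protects, because uninfected animals also lack virus-specific T cell memory.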